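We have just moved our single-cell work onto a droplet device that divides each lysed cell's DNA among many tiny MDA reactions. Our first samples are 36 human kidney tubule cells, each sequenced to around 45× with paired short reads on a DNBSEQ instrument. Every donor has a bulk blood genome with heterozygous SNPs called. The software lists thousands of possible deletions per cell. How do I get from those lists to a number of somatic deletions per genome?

Use reads covering both a breakpoint and a heterozygous SNP to distinguish deletions from amplification chimeras. The crucial choice is how strict to be. Ideally a deleted haplotype would yield no reference reads, but misplaced or wrongly clipped alignments create a few. Forbidding them all costs nearly a third of true deletions.

1. Assemble a consensus of the clipped bases at each breakpoint. Credit reads matching it at over 70% identity if they are clipped within 3 bp, or unclipped but mismatching the reference. Add flanking pairs with inserts over three standard deviations above the mean.

2. Require two supporting reads, and assign the deletion to the better-supported allele. **Permit one non-supporting read on that haplotype.** Reject the candidate if any linked SNP shows two or more, or shows any support on the opposite haplotype.

3. Drop candidates with over 40% inverted supporting pairs, or whose internal heterozygous SNPs average over 10% minor allele fraction.

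4. Remove anything present in blood or lacking informative blood coverage.

5. **Fit a cutoff for every cell,** because the allowance also admits artifacts. Divide the number of candidates with c supporting reads by the number of positions with c phaseable reads to get T(c). Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and no negative parameters. Real deletions form the plateau while errors decay. Keep calls from the smallest count at which ΣE/ΣT, summed upward, is under 0.1. Exclude cells with failed fits or no decay.

6. Scale k1 to the genome for your burden, since only about a quarter is phaseable.

With your new device, compare recovery of phaseable germline heterozygous deletions allowing zero and then one violation. Check precision against unamplified DNA from a related clone if available, since resequencing the droplet product preserves early chimeras. Evidence for kilobase calls is thin, especially with junction homology, so look for lost depth and heterozygosity inside them.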